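Toeprinting is meant to locate obstacles to protein synthesis by finding ribosomes stalled on messenger RNA. Some real obstacles leave no signal, probably because the ribosomes fall off, and are revealed when a trapping protein holds them there. Detection demands both the event and something afterwards.

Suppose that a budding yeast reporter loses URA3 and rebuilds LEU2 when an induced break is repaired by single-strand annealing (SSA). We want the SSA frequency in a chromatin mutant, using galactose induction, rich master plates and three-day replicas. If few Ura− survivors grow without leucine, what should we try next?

Here too, detection needs a sequel, and events lacking that sequel go uncounted. As the ribosome must stay put, the repaired cell must express its marker and grow on time. We could therefore underestimate SSA. Fission yeast chromatin mutants can carry the SSA product yet fail on replicas, for unknown reasons. In budding yeast, this is a suspicion to test.

No trap is needed, since the repaired DNA persists. Before assigning a pathway, recover 10–20 Ura− Leu− colonies per strain from the masters and sequence their junctions, with parental and Leu+ controls. Count intact LEU2 lacking the intervening DNA as SSA. Then test for delay by junction qPCR at several times, normalised to each strain's 24-hour value and read alongside measurements of cutting.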